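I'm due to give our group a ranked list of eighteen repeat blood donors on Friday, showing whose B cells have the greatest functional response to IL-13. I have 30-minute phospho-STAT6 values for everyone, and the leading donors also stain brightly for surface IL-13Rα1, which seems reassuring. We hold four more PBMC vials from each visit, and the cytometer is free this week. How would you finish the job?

A list sent today could put weak responders near the top. Your two measurements share a blind spot, the truncated isoform IL-13Rα1-LOR1a. Its abundance differs from person to person, it shows up in surface staining, and it supports STAT6 phosphorylation. However, it activates many target genes poorly and inhibits the intact receptor. Agreement between your assays therefore does not establish function. Build Friday's list on CD23 upregulation.

Begin with a quick pilot on a few donors, testing several IL-13 concentrations at 24 and 48 hours. You want clear induction with room to distinguish people. If virtually all cells become positive, choose a lower concentration or plan to report median CD23 fluorescence after background subtraction.

For the main run, recover B cells from thawed PBMCs with a negative selection kit. Plate each donor with and without IL-13, using 20 ng/mL as the default. Stimulate a separate portion for 30 minutes so that you have pSTAT6 from the same thaw.

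At roughly 24 hours, or your piloted time, freeze some cells for RNA and stain the rest for viability, CD19 and CD23. Gate on live B cells and subtract the unstimulated well's CD23-positive percentage from the stimulated well's. That difference sets the rank. Keep the unstimulated well even when cells are scarce, because CD23 at isolation is uneven across donors and fades rapidly in the incubator.

Present pSTAT6 beside the ranking, plotted against induction. A donor with ample phosphorylation and little CD23 probably has a defect further along the pathway, while one lacking both may have thawed badly. Call the top and bottom positions provisional until you have repeated them from another vial.

Afterward, run isoform-specific RT-qPCR for both receptor transcripts in the discordant donors. The RNA from harvest day is the right material, because the balance of isoforms changes after plating. Tell the group that the link to this isoform rests on few donors so far, and that this follow-up will check whether it fits yours.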